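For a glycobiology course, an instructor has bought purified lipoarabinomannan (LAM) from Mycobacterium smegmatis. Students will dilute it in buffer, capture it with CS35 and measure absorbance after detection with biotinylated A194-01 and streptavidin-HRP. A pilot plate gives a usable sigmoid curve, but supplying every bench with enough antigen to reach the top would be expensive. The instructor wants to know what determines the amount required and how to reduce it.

Absorbance arises when one arabinan terminus holds LAM to the capture antibody and others bind the detector. Signal thus depends on the number of molecules retained multiplied by the detectors on each. Succinate and other esters on the termini probably reduce both factors, and developing the plate longer restores neither.

It follows that removing esters while sparing the sugar chain should lower the antigen requirement. Mild alkali does this. It also removes the anchor's fatty acids, which matter for direct coating but are dispensable for antibody capture.

Bring one portion to 0.25 N NaOH and try two hours at 37 °C. Add equimolar acid and desalt. Carry a second portion through with the acid and base already combined, then adjust both to the same carbohydrate concentration. Fit complete twofold titrations and divide the native EC50 by the treated EC50 to obtain the saving.

A factor approaching ten is plausible, but ester content can vary between species and preparations. The instructor should therefore measure this ratio before deciding how much to order.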